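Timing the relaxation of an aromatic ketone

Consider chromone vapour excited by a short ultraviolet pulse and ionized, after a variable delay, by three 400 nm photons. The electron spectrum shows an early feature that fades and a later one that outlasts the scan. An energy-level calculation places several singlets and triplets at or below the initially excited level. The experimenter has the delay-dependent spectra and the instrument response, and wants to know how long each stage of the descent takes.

Begin by pairing every excited state with the cation state it prefers to form. Calculate its dominant configuration, strike out the excited electron, and find the cation state with the hole that remains. Do this afresh for the triplets. One that lacks a low-lying singlet partner deserves special suspicion, because no observed singlet demonstrates that its channel is open.

Next, estimate the kinetic energy of the outgoing electron:

eKE ≈ E(probe) − [E(paired cation) − E(excited state)].

Here the probe supplies 9.3 eV. Evaluate both state energies at the geometry of the excited state. When the result is negative or barely positive, that state may be nearly invisible, even though the total energy exceeds the first ionization threshold. Simply fitting the visible features would then drop a stage and shorten the cascade, however finely the delays were spaced.

For such states, arrange an extreme-ultraviolet probe and search at high binding energy. Also obtain a measurement that does not depend on ionization, ideally beforehand. Broadband transient absorption in an alkane, at the same pump wavelength, approximates the early gas-phase behaviour. Set the polarizations at the magic angle, remove the solvent signal and correct for chirp. Cover the first several picoseconds closely in both experiments.

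Fit individual spectral windows with a sequential model convolved with the instrument response. Transfer is supported when one band falls at the rate another rises and the new band agrees with calculated excited-state absorption. Then compare the techniques. Visible accumulation excludes the idea that an intermediate is too fleeting to detect. Vibrational cooling can look similar, so change the solvent and seek gas-phase support.

Never quote the solution constants as gas-phase ones, since a triplet lifetime may differ tenfold or more. Direct evidence that deep holes explain missing steps is still thin, and the higher-energy probe is the way to test it. Where every paired cation state is easily reached, fast decay and spectral overlap are better candidates.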